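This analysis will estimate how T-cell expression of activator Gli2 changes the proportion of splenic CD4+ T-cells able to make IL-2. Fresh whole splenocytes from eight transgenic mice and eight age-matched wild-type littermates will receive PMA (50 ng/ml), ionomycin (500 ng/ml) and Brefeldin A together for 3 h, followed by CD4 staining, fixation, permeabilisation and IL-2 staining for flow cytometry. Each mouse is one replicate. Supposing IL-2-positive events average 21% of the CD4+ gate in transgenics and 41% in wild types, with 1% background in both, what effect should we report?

Let's imagine we report a halving and it proves wrong, despite clean backgrounds. What could those backgrounds have missed? One candidate is the company the T-cells keep, since other splenocytes might suppress them or consume their IL-2 differently in the two genotypes. But PMA and ionomycin act directly on each T-cell, bypassing the receptor and any need for antigen-presenting cells. Brefeldin A is present from the start, so secretion of most protein mediators is blocked, and the IL-2 we count stays inside the cell that made it. Neighbours would have to silence half the responders within three hours under those conditions, which is unlikely.

Next we work back to the gate. PMA lowers surface CD4, so we could lose responding cells from the analysis. To turn 40% into 20%, however, we would have to lose over 60% of the responders selectively in the transgenics while keeping the nonresponders. Mouse CD4 cells usually remain distinguishable after such a short stimulation, and a loss that large should be evident in the CD4 plots we already collect.

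Finally, Gli2 expression during development could alter the mix of naive, memory and regulatory cells. That could contribute to the mechanism, but our question concerns the proportion of all splenic CD4+ cells able to make IL-2, so it would leave our estimate valid.

Subtracting the 1% background gives us 20% in transgenics and 40% in wild types. We should report that T-cell expression of activator Gli2 reduces the proportion of splenic CD4+ T-cells making IL-2 after PMA and ionomycin by about 20 percentage points, a relative reduction of 50%, with the confidence interval calculated from the eight mice per group.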